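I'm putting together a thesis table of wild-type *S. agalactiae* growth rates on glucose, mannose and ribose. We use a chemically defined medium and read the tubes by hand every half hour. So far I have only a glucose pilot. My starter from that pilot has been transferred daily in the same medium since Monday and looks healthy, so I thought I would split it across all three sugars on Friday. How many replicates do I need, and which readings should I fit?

Use at least three replicates, but go back to the freezer for them. Defined medium can favor cells with mutations in the fatty acid synthesis repressor FabT within one to three overnights. Your starter may look healthy while no longer being wild type, and splitting it would carry that error into every table entry.

1. Streak on Todd Hewitt agar, and give three colonies one night each in Todd Hewitt broth.
2. Dilute into more of that broth, harvest around OD600 0.4, and freeze some cells.
3. Rinse twice with sugar-free defined medium. Set up each sugar, plus a sugarless tube, at 0.05.
4. Fit the straight stretch of log OD beginning at about 0.1–0.2, and list lag in its own column.
5. Sequence *fabT* from the frozen cells and each final tube without picking colonies. Inspect the chromatograms for doubled or overlapping peaks, remembering that variants below about a fifth may be missed.

If a tube takes off late, regrow it in Todd Hewitt and test it again. Ordinary adjustment should disappear, whereas a mutation will remain. Whether these mutants alter sugar rankings has not been measured, so check all three conditions.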